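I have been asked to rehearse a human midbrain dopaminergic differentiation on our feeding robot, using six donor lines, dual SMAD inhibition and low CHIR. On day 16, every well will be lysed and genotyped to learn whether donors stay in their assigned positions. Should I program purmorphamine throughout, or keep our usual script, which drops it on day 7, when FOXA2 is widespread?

The usual script stops a treatment on evidence of early progress. That flatters a result whenever the conclusion depends on later steps that nobody checks. Here, FOXA2, LMX1A and OTX2 could all be widespread while EN1 stays low, and continued purmorphamine might raise it markedly. If I were claiming a yield of midbrain progenitors, I would choose the duration by EN1 co-expression.

But what will I actually claim? Only that each well holds the right donor's DNA. An EN1-negative cell carries the same identifying variants as an EN1-positive cell from that person, and no cells go on to another experiment. The shortfall may well occur, but it cannot change a donor assignment. I will keep the usual script, withdraw on day 7 and genotype on day 16.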